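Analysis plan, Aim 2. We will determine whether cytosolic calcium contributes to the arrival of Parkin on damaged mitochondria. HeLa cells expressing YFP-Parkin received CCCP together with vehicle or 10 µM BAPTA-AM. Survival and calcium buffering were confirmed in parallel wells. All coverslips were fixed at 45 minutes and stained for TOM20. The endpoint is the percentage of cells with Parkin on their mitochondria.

A hasty analysis might discard these images because 10 µM BAPTA-AM can suppress general autophagy. That concern arises when the endpoint is mitochondrial disappearance, since stalled degradation then mimics a selective mitophagy defect. Our endpoint is Parkin arrival, which precedes engulfment and does not require autophagic turnover. We will therefore keep the dose and proceed without an LC3 flux titration. A blinded observer will score the images, and we will compare the percentages across independent experiments, reporting the difference with a confidence interval. Our conclusion will concern recruitment only.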